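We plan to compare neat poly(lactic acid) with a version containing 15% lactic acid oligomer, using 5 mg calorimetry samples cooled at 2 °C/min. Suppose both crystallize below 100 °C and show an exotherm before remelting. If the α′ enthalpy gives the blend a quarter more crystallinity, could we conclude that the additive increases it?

Not yet. You would be reading two classes with a rule established for one, which tends to conceal how they differ. Drug testers face this with mice: doses chosen in females that have never bred can misjudge the response of nursing mothers.

Your blend is the nursing mother. If it forms α, using the α′ enthalpy inflates its crystallinity by about 30%, enough to create your entire increase.

Polyethylene glycol can cause α formation below 100 °C, with minor α′ growing unseen on reheating and supplying the exotherm. Your oligomer may do likewise, so neither sign settles it. Take diffraction patterns after cooling and during reheating, and assign each step separately. At 95 °C, use 106 J/g for α and 81 J/g for α′, per gram of polymer.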